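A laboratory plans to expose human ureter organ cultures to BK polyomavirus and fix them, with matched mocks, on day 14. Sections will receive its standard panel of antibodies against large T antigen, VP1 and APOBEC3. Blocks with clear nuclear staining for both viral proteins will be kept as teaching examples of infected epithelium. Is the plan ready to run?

Nonspecific staining is the obvious concern, but the matched mocks will expose it.

A subtler one is that fast and slow markers share a deadline, which can make the slow one seem absent for good. Some mutant nematodes are misjudged in this way as indifferent to quinine, when they only need longer off food before avoiding it. In urothelium, APOBEC3 appears late, mostly in virus-negative neighbours of extruding cells, so a study of its induction needs a harvest at about day 21.

The APOBEC3 channel may indeed be almost blank here. For that to mislead, however, some decision must depend on it, and these blocks will be chosen on viral proteins alone. Both can be widespread by day 14, and later APOBEC3 induction would change no selection. The laboratory should fix on day 14 and stain as planned.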